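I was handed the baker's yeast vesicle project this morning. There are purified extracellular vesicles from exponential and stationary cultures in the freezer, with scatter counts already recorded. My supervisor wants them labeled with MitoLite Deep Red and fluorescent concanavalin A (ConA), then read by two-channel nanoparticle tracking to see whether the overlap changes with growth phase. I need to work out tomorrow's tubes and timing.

MitoLite counts can collapse when ConA is added at the same time, despite their separate targets. I could mistake that for an absence of overlap. So I will give MitoLite an hour alone, dark and at room temperature, then add ConA, unwashed, for a second hour. That interval is a guess, and I cannot assume it suits yeast. I therefore need matched single stains. For each color, I will divide the dual-stained positive fraction (fluorescent over scatter concentration) by the single-stained one. Any drop beyond replicate noise means trying later or weaker ConA.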